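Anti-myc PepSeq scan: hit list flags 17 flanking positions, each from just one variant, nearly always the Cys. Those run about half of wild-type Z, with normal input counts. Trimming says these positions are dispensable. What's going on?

This is almost certainly a cysteine artefact, and your trimming result is the one to trust. In PepSeq, introducing a lone cysteine tends to lower enrichment even far outside the epitope. A real contact is usually sensitive to many substitutions, whereas here one amino acid causes about the same loss wherever it lands.

The introduced thiol may form disulfides that reduce peptide accessibility or recovery, although that mechanism is unproven. Normal input counts don't exclude this, because they measure the DNA tag. Your hit rule then turns a general cysteine penalty into a string of apparent contacts, especially if its cutoff is near half of wild type.

Plot the scores by substituted amino acid across the flanks. Cysteine should stand out as consistently low, with the others scattered on both sides of wild type. Then call positions again without cysteine, using the median across substitutions or requiring most of them to abolish binding in both replicates or more. The map should contract to the core. Inspect the few non-cysteine hits separately. Isolated ones are probably noise or effects of flanking context, which can be large and reproducible without marking a contact, while those bordering the core could be small real effects.

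You don't need another experiment to report the epitope, provided you state that cysteine variants were excluded and why. If the mechanism matters, compare untreated library with an aliquot that has been reduced, alkylated and cleaned up before adding antibody. Recovery relative to wild type would implicate the thiol.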